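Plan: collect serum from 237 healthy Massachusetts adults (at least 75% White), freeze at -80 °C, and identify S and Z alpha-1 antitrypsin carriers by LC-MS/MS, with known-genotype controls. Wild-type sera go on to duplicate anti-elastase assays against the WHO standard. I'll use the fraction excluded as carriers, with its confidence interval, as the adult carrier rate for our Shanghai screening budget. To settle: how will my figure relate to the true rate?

Your number begins with the alleles your donors inherited, so the first question is who enters the sample. S and Z are predominantly European variants. Roughly 6–10% of people of European ancestry carry one, whereas both are very rare in Han Chinese populations. For your figure to transfer, the two populations would need similar frequencies, and they probably differ by tens of times or more. Recruiting in one state matters little beside that ancestry difference, and selecting healthy adults loses few carriers, since most are well.

Next, the protein has to reach the serum and be detected. Much of the Z protein misfolds and stays in the liver, so it is the minority form in a heterozygote's blood, and some circulates as polymers. Enough remains for LC-MS/MS, however. Storage at -80 °C preserves the sequence, denaturation and digestion release the diagnostic peptides, and heterozygous controls will show whether you detect the weaker signal. Losses here should be small. The anti-elastase assay and WHO standard come after exclusion, so they cannot affect your fraction.

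Finally, consider what remains in the wild-type group. An assay targeting S and Z will pass other deficiency variants and null alleles as normal. That barely changes your Massachusetts count, but such rare variants make up much of the deficiency found in East Asia, so it matters for choosing your Shanghai test.

Your figure will therefore greatly overestimate Shanghai's S and Z carrier rate. Expect roughly 15–20 carriers among 237, or about 6–8%, with a confidence interval of three to four percentage points either side. Shanghai's rate is probably around 0.1% or lower, as a rough estimate, and far outside that interval, which covers only sampling error in your source population. Budget from Chinese allele-frequency data or a local pilot of several thousand adults. If the aim is to find deficiency generally, measure serum antitrypsin and sequence SERPINA1 in those with low levels.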